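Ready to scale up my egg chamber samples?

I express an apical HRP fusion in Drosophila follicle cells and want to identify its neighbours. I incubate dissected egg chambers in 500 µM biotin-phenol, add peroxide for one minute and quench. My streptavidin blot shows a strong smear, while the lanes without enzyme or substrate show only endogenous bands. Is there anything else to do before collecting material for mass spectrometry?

Best answer: Image the biotin alongside your fusion, through the whole tissue depth. Under these conditions, the strongest labelling can lie on basement membrane micrometres away, probably because surplus radicals diffuse there. Your controls cannot reveal this, since distant labelling also needs enzyme and substrate.

Try 50, 40, 20 and 10 µM substrate with the timing unchanged, or shorten the reaction to about 15 seconds. Scale up only when the biotin peak coincides with the fusion and remains reliably detectable. Titrate again if you switch to whole ovaries or a bait in another compartment.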